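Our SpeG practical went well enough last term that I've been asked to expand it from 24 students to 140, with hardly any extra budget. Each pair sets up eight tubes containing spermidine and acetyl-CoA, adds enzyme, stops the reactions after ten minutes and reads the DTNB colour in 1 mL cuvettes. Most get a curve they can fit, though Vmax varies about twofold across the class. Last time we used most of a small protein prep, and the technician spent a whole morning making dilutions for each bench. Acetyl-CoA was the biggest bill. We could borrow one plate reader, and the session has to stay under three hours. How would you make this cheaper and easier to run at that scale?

I'd move the practical into clear 96-well plates with 50 µL reactions, keeping it as a stopped assay so that each plate needs only a minute in the reader. If your current reactions are around 0.5 mL, all 70 pairs could run duplicates for little more acetyl-CoA than you used last term.

Give each pair seven spermidine concentrations plus a zero-spermidine blank, in duplicate. Keeping your existing final concentrations, they mix 20 µL spermidine with 10 µL acetyl-CoA, then start with 20 µL enzyme at 15-second intervals. After ten minutes they add 50 µL of your stop solution in the same order, then 100 µL of 2 mM DTNB at pH 8, and read at 412 nm. A row of cysteine standards, from 0 to 20 nmol, avoids path length corrections.

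At 0.5 mM acetyl-CoA, the class needs about 25 mg, so allow 40 mg for waste and rehearsal. Freeze it in water, since it hydrolyses in alkaline buffer. Protein use scales similarly, so make one prep two or three times the previous size and freeze aliquots.

You may need far less protein, because prior exposure to polyamine can make some SpeGs much more active. Before making the prep, try keeping spermidine in every enzyme dilution, preincubating at each test concentration and starting with acetyl-CoA. If you adopt this, count the spermidine carried over, use no-enzyme blanks and recheck the concentration range, since the curve may saturate much earlier.

Have the technician make a single spermidine series, about 5 mL per concentration, and dispense it into PCR strips with a multichannel pipette. These can be frozen weeks ahead. Dilute the enzyme centrally on the day, which may also narrow the Vmax spread, although twofold is respectable for a class.

Two pairs per plate gives 35 plates and about an hour at the reader, so stagger the starts and have a demonstrator run it. Allow 20 minutes for briefing, 45 for bench work and 30 for fitting. Rehearse once with student pipettes, checking that the reaction stays linear for ten minutes, and save those data for anyone whose run fails.

If the reader loan falls through, run 100 µL reactions and dilute into your cuvettes after stopping, checking first that the weaker colour is readable.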